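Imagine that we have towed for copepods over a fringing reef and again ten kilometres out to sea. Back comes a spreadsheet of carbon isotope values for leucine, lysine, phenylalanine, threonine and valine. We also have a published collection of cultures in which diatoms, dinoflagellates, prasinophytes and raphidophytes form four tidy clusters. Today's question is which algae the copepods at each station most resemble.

You will be tempted to match columns and classify. But those tidy clusters were drawn using isoleucine too. Take lysine away and all four survive. Take isoleucine away and diatoms slide into prasinophytes, possibly hiding our whole reef–offshore difference.

Only one library supports that warning, so test it. Subtract each culture's six-acid average from its values and cross-validate a linear discriminant analysis. Repeat using our five acids and their own average. Now count how often those two groups swap labels. If they swap often, we measure isoleucine or report one combined source.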